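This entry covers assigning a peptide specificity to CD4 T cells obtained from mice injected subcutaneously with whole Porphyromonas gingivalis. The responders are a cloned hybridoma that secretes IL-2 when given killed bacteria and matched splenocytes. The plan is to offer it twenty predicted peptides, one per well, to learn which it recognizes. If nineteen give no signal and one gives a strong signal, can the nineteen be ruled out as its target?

Yes. Negative recalls are unsafe when a mixed T cell population from mice primed subcutaneously with this bacterium is used to judge natural presentation. A real epitope can be missed there, going by one observation without a priming control. Here the responders are a clone. Every cell carries the same receptor, so neither weak priming nor a response scattered over many epitopes can make the relevant cells scarce. Use the ordinary assay.

1. Plate equal numbers of hybridoma cells with MHC-matched splenocytes, so that every well has the same capacity to respond.
2. Add one peptide per well in replicate, so that any signal points to a single candidate.
3. Include the usual medium and killed-bacteria wells, which define background and a positive response.
4. Culture overnight and measure IL-2 in the supernatant, since its release reports receptor engagement.
5. Record the stimulating peptide as the clone's specificity, and rule out the other nineteen as targets of this clone.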